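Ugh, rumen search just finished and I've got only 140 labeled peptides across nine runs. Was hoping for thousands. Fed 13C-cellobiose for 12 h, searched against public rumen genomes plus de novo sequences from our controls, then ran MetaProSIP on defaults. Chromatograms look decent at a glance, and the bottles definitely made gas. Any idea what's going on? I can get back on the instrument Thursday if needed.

My best bet is that labeled peptides are being missed in the analysis. Cellobiose feeders can become heavily labeled in 12 hours, and ordinary searches mostly identify the light forms. Before Thursday, compare identification counts between controls and labeled runs, and inspect MS1 spectra for 20 abundant bacterial peptides.

1. If controls have far more identifications, heavy labeling is the likely cause. Align the runs and transfer control identifications into MetaProSIP, or try Sipros, which searches across enrichment levels.
2. If identifications are similar and heavy envelopes are visible, MetaProSIP is probably rejecting them. Try lowering the correlation threshold from 0.7 to 0.6 and enabling unassigned identifications, checking that controls stay negative.
3. If envelopes are absent or barely shifted, the label was diluted by feed carbon or existing biomass. Gas doesn't prove uptake, since rumen fluid ferments its own substrate. Try Calis-p for small shifts, and check a pellet by IRMS. Low enrichment calls for a new incubation with less background feed or repeated doses.
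4. If controls also yield only a few thousand peptides or fewer, suspect the database or sample. Search the genomes alone, then check mass error and polymer contamination.

Whichever applies, filter the de novo entries strictly before searching again (for Casanovo, start at scores above 0.99), since wrong variants of the same mass can displace good matches even at 1% FDR. That alone is unlikely to explain a gap this large.

I'd use Thursday only for poor spectra or missing matched controls. If the light forms have vanished, run a 1:1 mix of labeled and control digests to give MetaProSIP an anchor.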